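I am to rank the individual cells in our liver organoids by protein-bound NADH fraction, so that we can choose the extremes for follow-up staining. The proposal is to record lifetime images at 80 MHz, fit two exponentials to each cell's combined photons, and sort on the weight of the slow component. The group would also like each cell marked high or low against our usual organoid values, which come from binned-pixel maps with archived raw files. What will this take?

My main worry is whether the order would survive a second measurement. Combining a cell's photons feels as though it should make the slow weight dependable. Yet in healthy retinal pigment epithelium, single-cell components repeat poorly after pooling, while phasor coordinates repeat very well. Not every lab finds the same pattern, so I need to see what organoids do.

First, I'll mask whole cells, strip a one-pixel border, and discard any that run off the field. I'll sum the raw histograms and fit two exponentials by maximum likelihood, accepting nothing under 300 photons.

Second, I'll get phasors from those histograms. For counts h(t), g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω = 2π × 80 MHz and a correction for the instrument response. More bound NADH generally moves a cell toward lower g. That gives me an ordering, though I mustn't label g a bound fraction.

Third comes the deciding test. I'll split a few recordings into forward and backward scans, rank the cells in each half by slow weight and by g, and see which rankings agree. Fitted values can outperform phasors at classifying metabolic states in cultured cells, so the weight deserves a fair trial.

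Fourth, I'll fit those recordings with binned pixels too and measure the offset. Whole-cell mean lifetimes can come out longer, and bin size can shift the slow fraction under least squares while hardly affecting a Bayesian fit. If the lifetime offset comes from better sampling of the slow tail, my dimmest cells may show it most. For the high and low labels, I'll rerun the archive per cell at similar counts, including its phasors, which pooling also shifts a little.

I'll report bound fractions as image averages. Cells for staining will be chosen by phasor position, unless the slow weight also keeps its order between the halves.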